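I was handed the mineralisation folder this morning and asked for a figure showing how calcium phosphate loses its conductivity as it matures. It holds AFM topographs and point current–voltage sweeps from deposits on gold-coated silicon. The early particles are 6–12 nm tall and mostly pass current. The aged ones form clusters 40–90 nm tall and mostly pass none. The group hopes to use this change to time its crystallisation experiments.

I notice that age and height change together here. My first instinct is that 6 nm is already too far for tunnelling, but leakage to the substrate can look like conduction out to around 20 nm. An insulator that merely grew taller could produce this entire trend. Neither dry samples nor consistent curves would exclude that.

I cannot just impose 20 nm as our threshold, either. Other labs get conflicting results, some seeing hardly any current through a few nanometres, and the reason is unsettled. I need our own cutoff.

First, I will prepare vaterite and gold particles covering 6–90 nm on the same substrate. They and the samples will be vacuum-dried overnight, then measured in dry nitrogen with matching tip type and settings.

Next, I will take about 100 sweeps on empty substrate to see the largest conductance we can register. I will find particles in non-contact mode, raise the tip between locations, and log h = z(tip in contact) − z(substrate) every time. Diameters could badly exaggerate the gap.

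Then I will fit dI/dV near zero bias and plot it against h for both ages and both references. The deciding feature is the height above which vaterite disappears into noise while gold remains high. I will interpret nothing below it. Current through tall vaterite would send me looking for moisture or contamination.

If the early particles miss the cutoff, I need thick, continuous early-stage material, although conduction there would only support the single-particle claim. I must also inspect the aged topographs, since loosely piled clusters could be silent because of bad contacts.

None of this will give absolute conductivity or reveal the carriers. For today, I will tell the group that the early particles showed current we cannot yet distinguish from leakage, so the maturation figure has to wait.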